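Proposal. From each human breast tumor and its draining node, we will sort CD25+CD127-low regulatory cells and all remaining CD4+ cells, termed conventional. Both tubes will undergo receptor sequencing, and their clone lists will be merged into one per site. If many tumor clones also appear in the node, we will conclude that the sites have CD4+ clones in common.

Review. The subset names come from a blood convention, and a marker used beyond its tested range can capture unexpected cells and misattribute their behavior. A fly "brain" driver that also labels the nerve cord probably misplaces a sleep effect in this way. In breast tumors, CD25+CD127+ cells can resemble activated regulatory cells, so placing them in the conventional tube can inflate overlap between the subsets.

That may well happen here, but it misleads only when a conclusion depends on which tube held a cell. Your tubes cover all CD4+ cells and are merged, so a clone enters the same list either way. The conclusion would stand. Keep the two gates, and compare the merged tumor and node lists within each patient.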